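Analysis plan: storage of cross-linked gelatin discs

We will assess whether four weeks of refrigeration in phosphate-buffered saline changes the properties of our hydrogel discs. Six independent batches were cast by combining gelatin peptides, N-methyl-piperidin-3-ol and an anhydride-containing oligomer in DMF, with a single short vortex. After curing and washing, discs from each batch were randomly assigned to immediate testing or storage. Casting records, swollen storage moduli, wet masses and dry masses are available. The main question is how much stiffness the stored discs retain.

The discs will be analysed as cast, using an ordinary comparison paired by batch.

Preparation would be a concern if concentrated K₂HPO₄ had been the base. It forms a precipitate on contact with gelatin peptides, and a single short vortex with oligomer present can then yield weak, uneven gels. Such formulations require peptide and phosphate to be mixed for at least 30 s, to full clarity, before oligomer is introduced. These batches were made with N-methyl-piperidin-3-ol, and the saline reached only finished gels. The short vortex was appropriate, and no recasting or adjustment for mixing order is required.

1. We will match each disc to its batch and group, and confirm that curing, washing and rheometer settings were consistent. Exclusions will be limited to recorded faults, such as tearing or slipping. A low modulus alone will not justify exclusion.
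2. We will average the swollen storage moduli within each batch and group. The batch is the independent unit, because its discs came from one tube.
3. For each batch, we will calculate d = ln(stored mean modulus / initial mean modulus). Pairing in this way allows for differences in starting stiffness.
4. We will calculate the mean of d and its 95% confidence interval as mean ± 2.571 × s/√6, where s is the standard deviation of the six values. Exponentiating the mean and limits, then multiplying by 100, gives the percentage of stiffness retained.
5. We will correct dry masses for retained buffer salt and calculate water content as 100 × (wet mass − uncorrected dry mass) / wet mass. Paired differences in these secondary measures will help distinguish material loss from extra swelling.
6. We will plot every batch and report retention with its interval. A wide interval that includes 100% will be described as inconclusive, since it would not establish stability.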